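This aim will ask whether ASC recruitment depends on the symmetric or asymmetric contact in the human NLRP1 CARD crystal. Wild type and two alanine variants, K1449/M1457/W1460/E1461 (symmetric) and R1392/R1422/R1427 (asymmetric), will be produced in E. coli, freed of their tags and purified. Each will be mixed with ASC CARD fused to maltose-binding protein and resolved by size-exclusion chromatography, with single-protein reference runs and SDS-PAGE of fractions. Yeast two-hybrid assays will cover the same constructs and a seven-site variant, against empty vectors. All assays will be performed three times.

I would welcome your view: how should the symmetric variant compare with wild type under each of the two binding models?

If ASC recruitment depends on the symmetric contact, the symmetric variant should bind ASC much more weakly than wild type, or not detectably. If it depends on the asymmetric contact instead, that variant should behave like wild type.

Under the symmetric model, wild type should shift into earlier fractions with MBP-ASC CARD, whereas the variant should remain at its single-protein position and give a two-hybrid signal near the empty-vector level. The arginine variant should still bind. Under the asymmetric model, the pattern reverses: the symmetric variant co-elutes with ASC and activates the reporter, while the arginine variant loses both readouts. The seven-site variant should fail under either model.

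I considered whether several substitutions in so small a domain could abolish binding by unfolding it. However, residues forming crystal contacts lie on the surface, where alanine is usually tolerated. The variants will also be purified, freed of their tags and run alone, so serious misfolding would probably appear as poor solubility, aggregation or altered elution. A variant that elutes like wild type is reasonably taken as folded, and one that retains binding provides its own evidence of that. The seven-site variant lacks this check, but the choice between models does not rest on it.

The two single-contact variants give opposing predictions in two independent assays, with suitable references and replication. I support the aim as designed.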